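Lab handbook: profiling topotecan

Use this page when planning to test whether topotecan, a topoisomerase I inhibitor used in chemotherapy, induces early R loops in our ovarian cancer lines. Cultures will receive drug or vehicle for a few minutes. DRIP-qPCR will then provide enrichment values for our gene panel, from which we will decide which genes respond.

DRIP captures hybrids from extracted DNA, so its values depend on the harvest as well as the biology. In human cultures given 10 µM camptothecin for five minutes, immediate lysis hides transient gains and reduces stable ones at selected loci. With topotecan, this is something to check for.

1. Wash replicate drug and vehicle cultures with PBS, and rest them in drug-free medium for 15 minutes. This reveals camptothecin-induced gains, making it the first thing to try.
2. Lyse a matching set without resting, to learn whether the delay helps. Use 0.5% SDS and 62.5 µg/ml proteinase K for both sets.
3. Verify by potassium/SDS precipitation that resting brings cleavage complexes near baseline, since reversal may differ between drugs. Otherwise, try the shortest interval that does.
4. Include a spike-in, a negative locus and RNase H controls to track yield, background and specificity.
5. Record the interval, because hybrids may grow during it.
6. Choose the harvest. If neither shows gains, check the drug and loci. Lyse directly if every gain is at least as large that way. Adopt the rest if it reproducibly raises any RNase H-sensitive gain.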